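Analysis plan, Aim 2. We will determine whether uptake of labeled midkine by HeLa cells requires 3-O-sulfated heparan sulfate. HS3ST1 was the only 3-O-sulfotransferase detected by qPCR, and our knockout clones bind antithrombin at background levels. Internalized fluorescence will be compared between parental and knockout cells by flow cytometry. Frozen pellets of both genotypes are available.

Unchanged uptake will be reported as showing only that HS3ST1-dependent, antithrombin-binding sites are dispensable. Antithrombin recognizes only certain motifs, and undetectable transcripts do not exclude products, so most 3-O-sulfation could remain. Because evidence on how much remains is limited, we will measure it. Heparan sulfate purified from each genotype will receive carbon-13-labeled standards covering several 3-O-sulfated motifs before digestion with heparin lyases I and II. We will quantify disaccharides and tetrasaccharides by LC-MS/MS, multiplying each native-to-standard area ratio by the amount of standard. Structures that persist or lie outside our panel will be reported as untested.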